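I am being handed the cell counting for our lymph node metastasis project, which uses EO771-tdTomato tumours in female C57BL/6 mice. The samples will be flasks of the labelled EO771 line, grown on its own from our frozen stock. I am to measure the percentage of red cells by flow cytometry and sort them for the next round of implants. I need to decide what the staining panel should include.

When does red stop meaning tumour? It happens in the draining nodes of these mice, where follicular dendritic cells accumulate tdTomato and sinus macrophages contain it too. The dendritic cells lack CD45, so even a red, CD45-negative gate is unreliable there. For comparing node burden, I would want sections stained with CD21/35 and IgD so that I could set the networks aside.

My samples, though, are flasks containing only the tumour line. There are no follicular dendritic cells or macrophages in them to acquire the reporter. An intact, live red cell is a labelled tumour cell, and adding those antibodies or CD45 would tell me nothing useful.

I'll run an ordinary sort. I will make a single-cell suspension, remove debris by scatter, gate on singlets and exclude dead cells with a viability dye. Unlabelled EO771 cells will set the red threshold. Then I'll report the tdTomato-positive percentage of live single cells and collect that population for implantation.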